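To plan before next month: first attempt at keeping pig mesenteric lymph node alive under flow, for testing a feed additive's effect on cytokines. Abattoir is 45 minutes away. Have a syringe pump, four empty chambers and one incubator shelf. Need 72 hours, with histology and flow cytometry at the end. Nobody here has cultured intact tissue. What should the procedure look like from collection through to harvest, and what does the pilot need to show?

I'll run agarose-embedded pieces without additive first, to show that they survive 72 hours and still respond. This mount suits human nodes but needs checking in pig.

- I'll arrange collection straight after evisceration, keep nodes clear of gut contents, and transport them on ice in RPMI with penicillin/streptomycin, gentamicin and amphotericin B, aiming for culture within three hours.
- After trimming fat and washing three times, I'll embed four 3 mm cubes per chamber in 300 µL of 0.5% agarose at 40°C and let it set. Collagen sponges let lymphocytes wash out and give poorer viability.
- Each chamber gets 10 mL of RPMI with 10% FBS and antimicrobials, at 37°C and 5% CO2. I'll alternately infuse and withdraw 3 mL at 1 mL/min with five second pauses, using one syringe each, leak testing and equilibrating medium overnight to limit bubbles. If the pump only infuses, I'll try 300 µm vibratome slices in low-melting agarose at 2 µL/min (about 9 mL per run).
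- Two chambers stay unstimulated and two get concanavalin A, around 5 µg/mL, for the final 24 hours. Matching static wells are my comparison and fallback.
- I'll sample medium daily, count escaped cells and freeze the clarified supernatant. At time zero and harvest, half the pieces go into formalin and half are dissociated for counts, viability, CD3 and CD21, using pig-reactive antibodies.

Success means no contamination, little washout, preserved follicles without necrotic cores, roughly 70% viability, and clear interferon gamma induction, repeated in three pigs. If cores die, I'll try 1 to 2 mm pieces first. Pig nodes are inverted, so central follicles are normal.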